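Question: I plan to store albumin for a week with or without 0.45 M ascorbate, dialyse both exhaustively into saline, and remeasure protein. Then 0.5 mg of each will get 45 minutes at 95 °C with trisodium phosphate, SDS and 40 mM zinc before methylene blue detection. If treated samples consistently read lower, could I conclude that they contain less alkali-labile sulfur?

Best answer: Unequal protein recovery won't explain it, because you match the loads afterwards. A subtler issue is that any additive in overwhelming excess can alter the test itself. Background saline, for example, makes citrate-coated gold particles damage lipid membranes that they scarcely disturb otherwise.

Concentrated ascorbate does lower albumin's sulfide yield when present in NaOH at 80 °C, which could mimic sulfur loss. But it has to be in the heated tube to interfere there, and your dialysis removes it. Both digests contain the same alkali, SDS and zinc, which suffice without a reductant. So yes, run it as planned, and report a reproducible decrease as less alkali-labile sulfur after treatment.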